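A volunteer sees a large letter built from small ones and names whichever level is requested. The difference in response times is consistent within a sitting but repeats poorly a week later, probably because a temporary state colours the whole sitting.

A chemist ranks weakly binding molecules by tracking one proton's NMR signal in each. The order can look secure, yet reverse with another proton, for reasons unknown. Both results seem precise because something influential, the sitting or the probe, was never varied.

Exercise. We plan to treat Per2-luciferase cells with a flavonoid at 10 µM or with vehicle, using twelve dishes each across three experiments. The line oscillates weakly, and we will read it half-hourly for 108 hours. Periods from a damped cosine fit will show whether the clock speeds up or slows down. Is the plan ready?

Solution. The plan varies dishes and days but keeps one estimator, whose bias therefore escapes the error bars. It has several sittings, so to speak, but only one proton. Changes in wave shape could push all the treated fits either way and produce a convincing but spurious direction.

The analysis needs extending, because estimators applied to the same weak rhythms can give significant effects of opposite sign. Alongside the fit, measure intervals between peaks, troughs, rising crossings and falling crossings over hours 24 to 96. Test each separately with 10,000 label permutations within experiments and a Bonferroni correction. Report all five, stating a direction where they agree and an unresolved effect where significant results clash.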